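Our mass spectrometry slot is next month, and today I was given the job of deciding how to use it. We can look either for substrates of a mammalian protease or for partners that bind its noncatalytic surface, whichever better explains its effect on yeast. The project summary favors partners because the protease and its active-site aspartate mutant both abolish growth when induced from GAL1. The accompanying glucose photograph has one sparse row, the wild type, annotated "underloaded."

Before spending the slot, I need to know whether that row really was underloaded. Glucose doesn't silence GAL1 completely, and each protease molecule can cleave many targets. A sparse wild-type row beside a healthy mutant is just what catalytic inhibition at low expression would produce. The blank galactose rows can't justify a partner search, since an abundant, slightly active mutant might also cleave enough to stop growth.

The photograph can't verify its own loading. I'll take independent new transformants from selective glucose, note any small colonies, and equalize the cultures to OD600 1.0. Then I'll repeat the fivefold series on both sugars with vector included. A lag of k spots on glucose means roughly a 5^k-fold defect.

If wild type alone lags every time, and the mutant protein is detectable after a short induction, I'll book the substrate search. I can't yet exclude a separate noncatalytic effect at high expression. I'll therefore also build a double active-site mutant, whose recovery on galactose at comparable abundance would implicate residual cleavage.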